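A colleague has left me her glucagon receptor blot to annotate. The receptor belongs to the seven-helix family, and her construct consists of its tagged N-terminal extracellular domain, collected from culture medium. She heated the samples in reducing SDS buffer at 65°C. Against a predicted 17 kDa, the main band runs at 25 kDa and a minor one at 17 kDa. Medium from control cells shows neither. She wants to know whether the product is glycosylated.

Bundles of transmembrane helices can clump in heated SDS, giving a sharp band that mimics a glycoform while the real monomer runs below prediction. For the whole receptor, I would therefore compare against a cold, mild, unheated extract. Her construct is only the secreted domain and contains none of those helices, so the ordinary interpretation stands. I will annotate 25 kDa as probably glycosylated and 17 kDa as probably unmodified, then run a standard PNGase F digest with a no-enzyme control to see whether the main band drops.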